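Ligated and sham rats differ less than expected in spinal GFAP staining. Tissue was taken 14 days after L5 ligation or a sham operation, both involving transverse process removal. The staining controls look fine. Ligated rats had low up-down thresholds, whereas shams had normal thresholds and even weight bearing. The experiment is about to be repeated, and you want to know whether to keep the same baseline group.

The shams may still be hyperalgesic on the operated side. Up-down testing samples near threshold and ignores response intensity, so it misses exaggerated reactions to painful forces. Weight bearing can be normal as well. Residual surgical effects might narrow glial differences, although that is unproven. In the repeat, measure the whole response curve.

1. Include age-matched naive rats. Test both hind paws in all groups before surgery and at the endpoint.
2. Apply ascending plantar filaments from about 0.008 to 100 g, five times each, at least five seconds apart. Continuing beyond withdrawal is the essential change. Note any force that lifts the paw passively.
3. Record 0 for no response, 1 for slight contraction without movement, 2 for withdrawal, 3 for moving the body away and 4 for licking or biting the paw. Average by filament.
4. Find the threshold by linear interpolation at a mean of 1.2. A fall indicates allodynia.
5. Calculate the area under max(mean score − 1.2, 0) against force, from that paw's preoperative threshold to the strongest filament. Keep the limits and force scale fixed, so that previously innocuous forces stay excluded.
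6. Subtract the preoperative area from the endpoint area and set negatives to zero. This raises even naive means, so inspect signed differences too.
7. Compare operated-side sham scores with naive scores, using Kruskal-Wallis and Dunn's tests across the three groups. Report thresholds and dynamic weight bearing separately.
8. Confirm that ligated rats score high and opposite paws show no excess.

Accept recovery only if the sham-naive confidence interval excludes a meaningful excess, judged from naive test-retest variability. Small cohorts can miss the effect. If an excess remains, treat shams as surgical controls or consider a four-week endpoint. Stain naive tissue in either case.

The evidence is narrow and results across labs are mixed, so verify this for your strain, sex and surgery. Scars prevent blinding between shams and naive rats, and the test does not capture spontaneous or wound-site pain.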